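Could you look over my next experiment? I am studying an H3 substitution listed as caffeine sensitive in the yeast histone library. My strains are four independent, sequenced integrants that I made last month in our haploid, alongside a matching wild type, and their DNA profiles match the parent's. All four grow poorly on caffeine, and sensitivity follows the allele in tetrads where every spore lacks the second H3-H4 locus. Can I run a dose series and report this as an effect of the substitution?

Yes, go ahead. Attribution is doubtful when it rests on a stock taken straight from the library, which may have become diploid or gained other mutations without changing its markers. Your cells are fresh, independent integrants with haploid DNA content, and the sensitivity segregates with the allele. Another reconstruction would add nothing.

1. Streak the four mutants and the matching wild type from your frozen stocks, and grow them to the same growth phase.
2. Adjust the cultures to equal density and prepare tenfold serial dilutions.
3. Spot them on plain medium and on several caffeine concentrations around the one you have already used. Put the wild type on every plate.
4. Incubate the plates together, photograph them at fixed times, and repeat on another day.
5. Judge each strain on caffeine against its own growth without the drug, so that general slowness is not scored as sensitivity.

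Show all four isolates, describe their construction, and state that the substitution causes caffeine sensitivity in your background.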